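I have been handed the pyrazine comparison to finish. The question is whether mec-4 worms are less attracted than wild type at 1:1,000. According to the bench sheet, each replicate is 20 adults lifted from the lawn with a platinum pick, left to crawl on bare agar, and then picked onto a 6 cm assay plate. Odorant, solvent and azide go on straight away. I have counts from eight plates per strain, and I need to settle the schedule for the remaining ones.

These counts arise as worms leave the center, follow the odor and become paralyzed at a spot, so a fair comparison needs both strains free to start together. That fails after washing, which leaves mec-4 clumped for about 15 minutes and calls for holding back the odorant. Ours were picked and never washed, so that delay does not apply. I will keep adding odorant immediately and calculate (odor − control) / (odor + control) from the trapped worms. With only 20 animals per plate, my effort should go into more replicates.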